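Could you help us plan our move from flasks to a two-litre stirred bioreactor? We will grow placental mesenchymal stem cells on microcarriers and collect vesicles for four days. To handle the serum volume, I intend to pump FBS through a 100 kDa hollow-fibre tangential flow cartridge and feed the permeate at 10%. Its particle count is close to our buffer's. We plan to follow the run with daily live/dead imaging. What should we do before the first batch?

Change the serum preparation first. A 100 kDa cartridge, like a spin filter, retains much of the protein and growth factor activity your cells need. Even with 10% permeate, the carriers could hold live cells that barely multiply.

1. Precipitate the particles with polyethylene glycol (PEG), which leaves far more protein for similar depletion. Stir 100 mL of sterile 50% w/v PEG 6000 into 400 mL of FBS and chill at 4°C overnight.
2. Spin at 1,500 × g for 30 minutes, then sterile-filter the supernatant. Feed it at 5%, since higher levels are untested.
3. Run small spinners for four days beside a dilution-matched control with 4% untreated FBS. Count cells daily as well as imaging them. Evidence for the recipe is slim, and it may not transfer to placental cells on carriers.
4. Process medium from a cell-free spinner identically, and subtract its particle count to estimate yield.
5. Include that blank and PEG alone in potency tests, because the medium carries up to 0.5% PEG.

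Scale up once growth keeps pace with the control.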